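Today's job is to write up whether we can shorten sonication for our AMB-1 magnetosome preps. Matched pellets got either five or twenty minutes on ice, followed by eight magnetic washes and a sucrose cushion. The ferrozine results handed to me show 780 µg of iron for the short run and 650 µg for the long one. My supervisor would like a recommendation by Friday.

I cannot call five minutes better yet. Unbroken cells can survive that cleanup, and with perhaps only 25–45% of their iron in magnetite, they contribute more iron than lysed ones.

I'll count DNA-stained cells before and after each treatment, using a permeant dye, to get the intact fraction u. The estimated excess is k × u / [f × (1 − u)], taking relative cell recovery k as 0–1 and magnetite share f as 0.25–0.45. Leaving 10% intact could add up to 45%, easily covering our 20% gap. If electron microscopy shows cells, I'll resonicate, repurify and remeasure before recommending anything.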